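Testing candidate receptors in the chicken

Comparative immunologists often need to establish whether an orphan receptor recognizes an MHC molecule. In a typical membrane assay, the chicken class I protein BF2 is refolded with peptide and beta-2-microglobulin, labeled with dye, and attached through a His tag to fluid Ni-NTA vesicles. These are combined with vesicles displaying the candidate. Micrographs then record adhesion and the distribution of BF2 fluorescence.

The first sample to examine contains BF2 vesicles and nothing else. Similarly prepared mouse and human class I proteins can adhere to themselves, possibly because membranes align and concentrate molecules until weak attractions cooperate. Taking every bright interface as recognition could thus assign a ligand to the wrong receptor. The evidence comes from a single laboratory and does not cover birds, so BF2 must be tested directly.

Use the coating density intended for the binding assay. Subtract background, then divide mean interface intensity by the sum of the two free-membrane means. Passive overlap yields 1, as should a lipid dye. A protein ratio consistently above 1 across three or more preparations indicates self-binding. Examine the candidate alone as well.

CD58 alone and CD2–CD58 pairs provide negative and positive controls. Neither replaces the BF2-only sample, since proteins with the same tag and dye can behave differently.

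Finally, give the two populations distinguishable labels and mix them. Tabulate BF2–BF2 and BF2–candidate interfaces separately. Only the latter can support a receptor assignment, and they should be presented together with the baseline.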